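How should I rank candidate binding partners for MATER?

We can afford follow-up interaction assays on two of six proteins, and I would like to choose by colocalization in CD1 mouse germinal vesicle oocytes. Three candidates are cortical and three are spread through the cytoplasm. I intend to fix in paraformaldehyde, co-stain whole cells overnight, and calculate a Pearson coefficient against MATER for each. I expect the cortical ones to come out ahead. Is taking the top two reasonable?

Change the incubation before you rank anything. In this preparation, overnight primary gives MATER an artificial cortical ring with little interior signal. Any cortical candidate would then correlate well with it, and you could spend your budget on the wrong pair. Stained promptly for an hour, MATER appears throughout the cytoplasm. Don't store the fixed oocytes until the next day either, since that wait alone can produce a ring.

Do all of this on collection day:

1. Fix fresh oocytes in 4% paraformaldehyde for 30 minutes, and wash.
2. Permeabilize with 0.5% Triton X-100 for 30 minutes.
3. Run three five-minute washes in PBS containing 1% BSA and 0.5% normal goat serum.
4. Add both primaries for one hour at room temperature.
5. Wash, add the secondaries for one hour at room temperature, wash, and mount.

Experience with this artifact is mixed across labs, so check it in your first batch. Stain a third as above, hold a third in buffer overnight before the one-hour stain, and leave a third in primary overnight. Use identical imaging settings. A ring confined to the overnight groups means you need the same-day schedule, while no ring anywhere means either will do. A ring in the prompt group sends you to paraffin sections or cryosections, where antibody reaches the interior directly and you should expect MATER across the cytoplasm. Sections are processed differently, so use them to confirm location and keep them out of the coefficient table.

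A normal-looking tubulin channel is no substitute for that check, because tubulin tolerates overnight staining.

Finally, calculate the coefficient for each oocyte within a mask that covers the cytoplasm and cortex but excludes the nucleus and background. Overlap only suggests a partnership, which your assays will then test. Choose your two candidates from the promptly stained cells.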